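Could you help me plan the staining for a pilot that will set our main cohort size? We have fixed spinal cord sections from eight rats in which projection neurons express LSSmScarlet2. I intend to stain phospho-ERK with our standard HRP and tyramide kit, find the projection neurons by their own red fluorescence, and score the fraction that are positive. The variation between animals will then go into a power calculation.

LSSmScarlet2 fluorescence can be erased by the routine peroxidase block, even at 0.3% hydrogen peroxide for 15 minutes at room temperature. Your variance estimate would then rest on a few bright survivors, if any.

Leave out that block and detect phospho-ERK with a far-red fluorescent secondary. If you need tyramide, pilot it unblocked with brief development, since its buffer contains a little peroxide whose safety is unknown. Image the same neurons before and after staining at identical settings, and confirm that the dim ones remain before calculating a cohort size.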